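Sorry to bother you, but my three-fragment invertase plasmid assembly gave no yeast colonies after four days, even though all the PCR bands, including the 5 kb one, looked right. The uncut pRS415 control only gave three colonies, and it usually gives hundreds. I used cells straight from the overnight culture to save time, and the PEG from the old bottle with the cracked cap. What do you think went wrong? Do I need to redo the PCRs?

You probably don't need to redo the PCRs. Three colonies from uncut pRS415 means the transformation itself failed, and an assembly, which normally gives fewer colonies than intact plasmid, would give none at that efficiency. These are the likely causes, and the first two may both have contributed.

1. The overnight cells are my main suspect, because stationary yeast transform much less well than dividing cells. Dilute to an OD600 of about 0.2 in warm YPD and grow to 0.8 to 1.0, usually four to five hours. Use 5 to 10 mL per transformation.

2. The PEG may have concentrated through the cracked cap, and efficiency is sensitive to its concentration. Make fresh 50% w/v PEG 3350 and keep it tightly sealed.

3. Poorly denatured carrier DNA is less likely, but easy to fix. Boil an aliquot for five minutes and chill it on ice.

For each cell pellet, use 240 µL of PEG, 36 µL of 1 M lithium acetate, 50 µL of 2 mg/mL carrier and 34 µL of DNA in water. About 100 ng of backbone with a two- to threefold molar excess of each insert is a good start. Heat shock at 42 °C for 40 minutes, pellet, resuspend gently in water and plate on SC minus leucine for three days at 30 °C.

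Include 100 ng of uncut pRS415, a backbone-only control and a no-DNA control. If your fragments are running low, test pRS415 alone first. An extra tube with fresh cells and the old PEG would show whether the bottle was to blame.

If the control stays poor, borrow working reagents, plates and plasmid, and restreak the strain. If it returns to hundreds but the assembly plate stays empty, check that every junction has 30 to 40 bp of homology and try more DNA. Only then would I suspect the fragments. Long products may have incomplete ends despite looking right on a gel, so try re-amplifying the purified, diluted 5 kb piece with 20-mers matching its outermost bases. If that fails while the primers work on an intact template, remake it with a different polymerase.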